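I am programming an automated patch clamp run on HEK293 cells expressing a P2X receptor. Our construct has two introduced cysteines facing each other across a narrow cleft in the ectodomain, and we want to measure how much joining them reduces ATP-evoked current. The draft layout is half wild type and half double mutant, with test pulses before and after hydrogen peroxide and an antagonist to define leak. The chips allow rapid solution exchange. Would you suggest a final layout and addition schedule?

Divide the chip among four constructs, adding each single mutant, and include a copper arm. Your draft cannot separate joining the cysteines from damaging one of them. Peroxide acting on one free thiol can remove a large share of current in a way DTT does not reverse. That would inflate your estimate in every double mutant well, however many wells you average.

Assign separate cells of each construct to three schedules.

1. The reduction arm receives 10 mM DTT for two to five minutes. If the double mutant alone changes, it may be bonded already and need reducing and washing before it will respond to oxidants.
2. The copper arm receives 1 µM copper sulfate for about 40 seconds, a wash, and one minute of 10 mM DTT. So mild an exposure can link a pair without inhibiting the controls. Measure at each stage, and accept a link if the change is particular to the double mutant, remains after washing and is undone by DTT.
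3. The peroxide arm receives 0.045% for three minutes, one minute of wash, and two minutes of DTT. Flag a side reaction whenever a single mutant drops further than wild type and fails to recover.

Pilot the copper arm on wild type first. Copper modulates some P2X receptors, and this dose comes from just one ENaC pair in oocytes, so it may not transfer.

Export R, the antagonist-sensitive current after treatment over that before. Independent effects predict an unlinked response of R_expected = R_single1 × R_single2 / R_wildtype. Your effect is 1 − R_double / R_expected. Read it from the oxidant arm whose controls change least, keeping peroxide if the singles stay near wild type. The formula is only approximate, since both reactions consume the same thiol, so compare arms whenever the correction is large.

The output describes whole-cell current. It does not give inhibition per receptor, or show whether copper made a disulfide or became a bridge itself.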